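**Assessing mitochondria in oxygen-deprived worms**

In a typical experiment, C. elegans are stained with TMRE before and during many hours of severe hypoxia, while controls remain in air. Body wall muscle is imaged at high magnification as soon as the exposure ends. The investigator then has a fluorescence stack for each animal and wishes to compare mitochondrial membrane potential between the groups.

Separate the bright puncta from the surrounding mitochondrial signal before comparing intensities. Hypoxia causes mitochondrial proteins to aggregate, even in wild-type animals, and TMRE labels these deposits. A simple average may therefore make depolarized muscle appear healthy.

Identify compact, locally bright spots by the same criteria in all animals. Remove them, with a margin of one resolution width, from a mask that includes dim mitochondria. Express each worm's remaining background-corrected median relative to same-day controls, and tally puncta separately. This correction still needs validation, so compare results with and without it.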